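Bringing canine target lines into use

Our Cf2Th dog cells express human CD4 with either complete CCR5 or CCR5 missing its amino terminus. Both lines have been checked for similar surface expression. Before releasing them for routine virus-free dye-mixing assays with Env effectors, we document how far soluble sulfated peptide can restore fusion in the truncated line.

1. Add 200 μM peptide when the cells first meet. Truncated CCR5 apparently engages slowly and only with peptide bound, so adding it late forfeits the gain.
2. Hold for two hours at the warmest temperature that prevents fusion, around 27°C. Reserve 18°C for complete CCR5, since the truncated form assembles poorly there.
3. Keep the peptide in for two further hours at 37°C, then score fusion.
4. Run direct 37°C wells alongside. They can read severalfold lower, probably through Env inactivation, but the evidence is limited and needs confirming in these cells.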